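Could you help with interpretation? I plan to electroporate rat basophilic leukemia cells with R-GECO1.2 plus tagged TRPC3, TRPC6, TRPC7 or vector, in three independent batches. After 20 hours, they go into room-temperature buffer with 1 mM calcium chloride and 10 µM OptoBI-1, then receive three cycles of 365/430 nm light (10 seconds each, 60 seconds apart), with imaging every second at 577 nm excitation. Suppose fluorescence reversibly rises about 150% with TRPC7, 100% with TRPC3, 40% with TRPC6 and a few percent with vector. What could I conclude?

I'd first trace what the light should do. OptoBI-1 switches to its active cis form at 365 nm and back at 430 nm, so it should open and then release TRPC3, TRPC6 and TRPC7. With 1 mM calcium outside, channel opening should brighten R-GECO1.2, and calcium clearance should reverse the signal. That fits the proposed traces.

Could the illumination or compound do this without the introduced channels? R-GECO indicators can brighten under short-wavelength light independently of calcium, ultraviolet light can stress cells, and OptoBI-1 might have native targets. But the vector cells have the same indicator, compound and illumination, and they change by only a few percent. Those effects would need to be roughly ten times larger to explain even the TRPC6 response, so I can set them aside as the main source.

I'm more careful about what the ranking means. The signal depends on how many channels reach the surface as well as how each responds, and a twofold expression difference between transient constructs is plausible. That could account for the gap between TRPC7 and TRPC3, though it would not undermine either response over vector. Since the indicator is also nonlinear, I wouldn't read the fluorescence ratios as ratios of channel activity. Comparing cells with similar membrane tag signal would help if intrinsic differences became the question.

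I would conclude that each of the three channels gives these cells reversible, repeatable, light-controlled calcium signals in the presence of OptoBI-1, with little background response. Under these expression and recording conditions, the order is TRPC7, then TRPC3, then TRPC6, making TRPC7 the construct that delivers the largest signal. Claiming that it is intrinsically more sensitive or conductive would take further measurements, such as concentration-response curves or currents normalised to surface expression.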